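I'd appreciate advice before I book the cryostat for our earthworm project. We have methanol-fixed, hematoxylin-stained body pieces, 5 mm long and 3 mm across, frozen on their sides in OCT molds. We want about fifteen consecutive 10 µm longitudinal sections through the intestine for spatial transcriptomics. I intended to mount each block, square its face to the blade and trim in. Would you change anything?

Your plan is fine. The concern with lengthwise sections arises in threadlike specimens, where freezing a degree or two off level raises one end by about the whole diameter. Those benefit from being moved onto an OCT bed previously cut flat on the chuck.

Your pieces are 3 mm across, which leaves plenty of room. The number of full-length sections is approximately (diameter − length × tan(tilt)) divided by section thickness. A level piece gives 300. A 2° tilt offsets the ends by about 175 µm and still leaves around 280. That offset is also small beside the width of the intestine, and you need only fifteen sections. Re-embedding would add handling for almost no gain.

Mount the original block, let it reach cutting temperature and align its face as you intended. Trim toward the middle, inspecting an occasional section under the microscope. Once the intestine runs the length of the profile, collect your series, keeping the OCT of neighboring sections from overlapping on the slide. Save some adjacent sections for your routine RNA integrity check.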